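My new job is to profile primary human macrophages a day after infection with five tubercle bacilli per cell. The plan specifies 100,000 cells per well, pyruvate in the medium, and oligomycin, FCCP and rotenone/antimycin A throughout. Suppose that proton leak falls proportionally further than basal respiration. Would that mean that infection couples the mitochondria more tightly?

Both quantities borrow a background from later in the experiment, when the sample may no longer be in the same state. Any excess in that background comes off both equally, so the smaller quantity loses the larger share.

In cells this heavily infected, the rate after FCCP and the inhibitors can be inflated, probably by an oxidative burst. A modest rise would mimic tighter coupling. A rise past baseline would give me negative leak and negative basal respiration. I couldn't conclude anything about coupling from this layout.

For these two parameters, I must measure the background in companion wells without FCCP. I'll add at least six per condition, controls included, on the same plate, with vehicle in port B. Their mean normalized minimum after rotenone/antimycin A comes off that condition's last baseline and oligomycin minimum. Before comparing proportions, I'll check that the arms agree until port B.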